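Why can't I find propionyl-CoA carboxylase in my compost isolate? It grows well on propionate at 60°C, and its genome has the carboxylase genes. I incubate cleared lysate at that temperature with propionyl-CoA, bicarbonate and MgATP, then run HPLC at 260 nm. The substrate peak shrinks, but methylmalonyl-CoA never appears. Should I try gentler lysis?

Best answer: Look for free methylmalonate before changing your lysis. Hot lysate can hydrolyze methylmalonyl-CoA too quickly for it to accumulate. Your detector sees the CoA portion, so the released acid goes unnoticed. Searching for succinate can fail too, since the product may never reach the mutase.

Repeat the reaction with 40 mM NaH¹³CO₃, stopping portions at 0, 5 and 10 minutes. Dry them under nitrogen, avoiding hot acid, which can decarboxylate the product. Heat with equal volumes of MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes, then run GC-MS.

Locate methylmalonate with a standard, because succinate has the same mass. Take the signal at m/z 290 and subtract the natural isotope contribution, about 24% of m/z 289. A remainder that grows with time and requires both ATP and propionyl-CoA is qualitative evidence of your enzyme.

Experience across organisms is limited, so also add authentic methylmalonyl-CoA to your lysate at 60°C. If it persists, your HPLC assay is adequate, and lysis becomes worth investigating.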